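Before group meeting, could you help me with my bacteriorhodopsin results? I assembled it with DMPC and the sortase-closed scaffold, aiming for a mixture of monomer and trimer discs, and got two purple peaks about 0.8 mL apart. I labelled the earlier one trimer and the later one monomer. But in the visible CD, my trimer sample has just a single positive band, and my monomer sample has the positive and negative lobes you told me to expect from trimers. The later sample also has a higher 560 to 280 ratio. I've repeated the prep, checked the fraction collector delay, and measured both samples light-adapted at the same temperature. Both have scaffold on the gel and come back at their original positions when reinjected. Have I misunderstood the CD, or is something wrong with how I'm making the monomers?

You've understood the CD correctly, and your labels are very probably reversed. The paired lobes arise from coupling between retinals in neighbouring subunits, while monomers give a single positive band. The higher 560 to 280 ratio independently supports more bacteriorhodopsin per scaffold in the later peak.

Elution depends on the whole disc's size and shape, and the closed scaffold caps its perimeter, so more copies need not elute earlier. A trimer displaces a lot of DMPC and adds little outside the membrane, so if it fills much of your disc, it may form a more compact particle than a monomer in a lipid-filled disc. Weak retention on the column could also delay it, but neither explanation changes the assignment.

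- Before the meeting, quantify bacteriorhodopsin relative to scaffold on your existing gel. Expect roughly threefold more in the later peak, although overlap and empty discs will shift that.
- To explain the order, compare the peaks by phosphate assay and DLS. Compact trimer discs should have less lipid per scaffold and a smaller radius, whereas an equal or larger radius suggests column retention.
- For cleaner monomers next time, use at least five discs per bacteriorhodopsin (ten scaffolds), assemble near 24 °C for DMPC, and pool narrow fractions by CD and absorbance ratio.

At group meeting, show the chromatogram with each peak's CD spectrum and ratio. Present the earlier peak as monomer and the later as consistent with trimer, with lower lipid content as your working explanation for the order.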